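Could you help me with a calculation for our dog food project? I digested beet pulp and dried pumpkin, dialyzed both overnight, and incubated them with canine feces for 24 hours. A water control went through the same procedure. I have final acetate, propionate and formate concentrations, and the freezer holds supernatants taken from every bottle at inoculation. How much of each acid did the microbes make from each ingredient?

Run those frozen supernatants first. Acids in an ingredient can survive dialysis, and the water control cannot account for them. An acid that finishes above the control may even have started higher and fallen.

For each bottle and acid, subtract the starting concentration from the final one. Then subtract the control's change over the same period. Give beet pulp and pumpkin their own baselines, because carryover has no established correction factor. Report starting values and replicate uncertainty alongside the result, which represents production minus consumption relative to the control.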